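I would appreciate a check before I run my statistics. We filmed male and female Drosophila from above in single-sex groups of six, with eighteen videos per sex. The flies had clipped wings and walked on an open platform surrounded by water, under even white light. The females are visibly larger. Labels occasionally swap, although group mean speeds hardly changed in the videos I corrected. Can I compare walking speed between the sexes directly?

Go ahead and compare the sexes, using one mean speed per video. Apply Welch's t-test if those means are reasonably well behaved, and report the difference with its confidence interval.

Body size becomes an apparatus concern when a low lid restricts females more than males, adding a difference of its own. Your platform is open, so there is no ceiling to do that and no height to pilot. Your corrections also show that the averages tolerate the swaps. Report the result as the sex comparison for wing-clipped flies in this assay.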